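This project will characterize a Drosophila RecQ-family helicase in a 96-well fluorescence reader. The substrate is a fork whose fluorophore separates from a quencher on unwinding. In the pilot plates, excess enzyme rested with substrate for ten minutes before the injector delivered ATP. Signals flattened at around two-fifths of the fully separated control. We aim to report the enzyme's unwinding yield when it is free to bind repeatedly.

Order of addition will be treated as an experimental factor. Replicating the pilot alone would improve precision while preserving any loss caused by exposing enzyme to DNA first. That loss can be about twofold, although it is known from just one yeast helicase and must be tested for ours.

Each plate will carry two sets of wells. In one, enzyme will wait with fork and receive ATP. In the other, enzyme will wait with ATP and magnesium and receive fork. Waiting time, temperature, injection volume and final composition will match. Each set will include enzyme-free, fully separated and ATPase-dead controls.

We will calculate the unwound fraction as (sample − enzyme-free)/(fully separated − enzyme-free). The primary comparison will be the difference in plateau between orders, with rates compared only if the reader samples quickly enough. A gain will count as unwinding only if the ATPase-dead protein lacks it.

Every yield will be labeled with its order, substrate and turnover regime. Should the plateaus coincide, we will examine reannealing, enzyme inactivation and ATP exhaustion.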